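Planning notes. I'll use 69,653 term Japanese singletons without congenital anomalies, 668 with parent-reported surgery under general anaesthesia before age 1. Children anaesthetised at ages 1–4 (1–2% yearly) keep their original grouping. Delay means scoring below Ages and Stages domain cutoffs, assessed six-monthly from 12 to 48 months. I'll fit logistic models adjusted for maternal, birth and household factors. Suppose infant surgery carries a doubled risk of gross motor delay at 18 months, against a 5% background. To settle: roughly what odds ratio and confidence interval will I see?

The cohort divides into 668 exposed and 68,985 unexposed children. At risks of 10% and 5%, about 67 exposed children and 3,449 unexposed children will score below the gross motor cutoff, leaving 601 and 65,536 who do not.

Later anaesthesia could contribute to these counts, particularly if children operated on in infancy return for more surgery. However, only procedures between 12 and 18 months can affect the 18-month score, and these involve roughly 0.5–1% of the comparison group. Even if their risk doubled, the background would rise only to about 5.05%. If as many as a tenth of the exposed children had another anaesthetic in that window, and it alone doubled risk, their group would reach just 5.5%. Producing 10% would require nearly all of them to be re-exposed, so keeping the original grouping is reasonable.

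Children can also be lost between enrolment and the final model through missing questionnaires or covariates. A loss of a fifth, if unrelated to outcome, would enlarge the standard error by about 12% without moving the estimate. Erasing the association would take strongly selective loss of delayed children from the surgical group, and nothing here suggests that.

The expected odds ratio is (0.10/0.90)/(0.05/0.95), or 2.11, slightly above the risk ratio. The standard error of its logarithm is the square root of (1/67 + 1/601 + 1/3,449 + 1/65,536), about 0.13, and is governed mostly by the 67 exposed cases.

The result should therefore be an odds ratio of about 2.1, with a 95% confidence interval of roughly 1.6 to 2.7. Provided the doubling is independent of the covariates, adjustment should leave it similar, with a slightly wider interval. It will describe the association with infant surgery as a whole, including the underlying condition, the operation and the anaesthetic.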